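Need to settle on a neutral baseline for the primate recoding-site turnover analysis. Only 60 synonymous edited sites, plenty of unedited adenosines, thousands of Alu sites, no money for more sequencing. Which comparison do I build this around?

Build it around matched unedited adenosines. Draw them from the same genes, matching flanking bases and the amino acid change that A-to-G would cause, and require enough coverage to be confident they're unedited. This gives the expected substitution rate without editing under similar protein constraint, though it isn't strictly neutral. Resample matched sets about 1,000 times for your null distribution.

Use the 60 synonymous sites as a secondary check with confidence intervals, since they're too few to carry the analysis. Alu sites differ too much in structure, age and mutation pattern to be the main baseline.

If turnover means loss of editing while the A persists, however, you need edited controls. Use the synonymous sites then, supported by orthologous Alu sites matched for editing level.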